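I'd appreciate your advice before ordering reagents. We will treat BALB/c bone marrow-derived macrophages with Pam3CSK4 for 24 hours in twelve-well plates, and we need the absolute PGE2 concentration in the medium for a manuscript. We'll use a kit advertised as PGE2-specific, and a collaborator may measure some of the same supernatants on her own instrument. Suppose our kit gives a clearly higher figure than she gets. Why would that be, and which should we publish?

If she uses liquid chromatography with tandem mass spectrometry (LC-MS/MS), that is a recognised discrepancy. One PGE2 ELISA reads notably higher with this cell type, stimulus and timing. The outcome isn't uniform across labs, so find out whether it holds in yours.

The cause is unsettled. The antibody may also bind other cyclooxygenase products, several of which rise with PGE2. Alternatively, mismatched standards or the culture medium may make the assays calibrate differently. Abolishing the signal with an inhibitor cannot demonstrate specificity, as all these lipids drop together.

Here is the plan I would follow.

First, harvest three or four stimulated supernatants, make an aliquot of each for both methods, and snap-freeze straight away.

Second, collect supernatant from cells stimulated in the presence of indomethacin. Leave half alone and spike half with verified PGE2 at roughly your sample level. Send both halves through both assays. You need this because LC-MS/MS, although it measures the lipids individually, has not been tested against ELISA on known concentrations in this system.

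Third, have your collaborator add 2.1–2.9 ng of deuterated PGE2-d4 to each 1 mL before extracting. She must show that PGE2 elutes apart from PGD2, whose mass is identical, and quantify the PGE2/PGE2-d4 ratio against standards in the same run.

Fourth, see whether spiked minus unspiked equals the amount added. Any method that misses needs recalibrating with verified PGE2 in matching medium, followed by a repeat. Until then, call your kit's values immunoreactive prostaglandin.

Finally, with both methods reading the spike properly, compare the real samples. Agreement clears the ELISA for that kit, cell type and treatment, and you can publish its figures. If it remains consistently higher, publish the LC-MS/MS concentrations.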